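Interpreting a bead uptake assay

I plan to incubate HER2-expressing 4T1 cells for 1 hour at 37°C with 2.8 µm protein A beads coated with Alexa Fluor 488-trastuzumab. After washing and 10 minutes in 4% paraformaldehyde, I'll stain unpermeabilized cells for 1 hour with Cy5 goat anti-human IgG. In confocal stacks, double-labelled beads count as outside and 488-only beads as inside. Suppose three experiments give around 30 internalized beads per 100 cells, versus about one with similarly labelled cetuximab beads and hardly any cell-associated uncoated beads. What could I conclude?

The assay depends on access: with the plasma membrane intact, the secondary antibody reaches outside beads but not engulfed ones. Might free protein A sites capture the goat antibody directly? Goat IgG binds protein A weakly, and any that did bind could still only reach exposed beads. It would add Cy5 to beads that should be Cy5-positive anyway, so it could not create 488-only beads or inflate the internalized count.

The cetuximab beads carry the same human IgG1 Fc and label, and go through the same staining. Their roughly 30-fold lower uptake argues against Fc-driven or nonspecific engulfment, while the uncoated beads show that the bead surface itself hardly sticks. The relevant difference is trastuzumab's recognition of HER2.

You could conclude that these cells internalize 2.8 µm trastuzumab-coated beads in a target-specific manner, consistent with HER2-mediated, phagocytosis-like uptake, at about 30 beads per 100 cells in one hour.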